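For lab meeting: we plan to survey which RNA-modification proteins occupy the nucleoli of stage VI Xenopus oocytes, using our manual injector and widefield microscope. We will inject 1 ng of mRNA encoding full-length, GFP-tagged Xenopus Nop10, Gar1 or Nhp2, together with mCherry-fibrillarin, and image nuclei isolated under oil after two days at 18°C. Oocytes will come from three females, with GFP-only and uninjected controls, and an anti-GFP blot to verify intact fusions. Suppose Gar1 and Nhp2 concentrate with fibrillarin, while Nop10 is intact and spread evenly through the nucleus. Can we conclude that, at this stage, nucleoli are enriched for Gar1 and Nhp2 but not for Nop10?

We start with 1 ng of mRNA, which is translated for two days in an oocyte that already has its own stock of these proteins. The blot tells us that the fusions are intact, so free GFP does not explain the diffuse Nop10 signal. Isolation under oil keeps soluble protein in the nucleus, so washout is not the problem either. Widefield haze reduces contrast, but nucleoli are large and we can resolve enrichment of the other two fusions.

Next, the new protein has to reach the nucleolus. Nop10 gets there as part of the H/ACA particle, bound to dyskerin alongside Nhp2, Gar1 and a guide RNA. It is only about 64 residues long, and much of its surface contacts its partners, so a GFP nearly four times its size could easily obstruct assembly. Even a functional fusion must compete with endogenous Nop10 for a limited supply of new particles, since the existing cores are stable. Whatever fails to assemble remains in the nucleoplasm, where it could swamp a small nucleolar signal. Both cases would give an intact band and an even glow, in all three females, and GFP alone would not distinguish them from true absence.

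The positive results make us more doubtful. Nop10 is the bridge that holds Nhp2 on dyskerin, so if tagged Nhp2 is in proper particles, endogenous Nop10 should be there with it. Alternatively, Nhp2 and Gar1 could accumulate without assembling, through RNA binding or Gar1's glycine- and arginine-rich tails. In that case, the contrast would reflect how the surplus proteins partition.

So we cannot draw that conclusion, because there is a high risk that the Nop10 result is a false negative caused by tagging or overexpression. We can report that tagged Gar1 and Nhp2 concentrate in nucleoli, but we should leave Nop10 unresolved until we stain the endogenous protein in uninjected oocytes with an antibody validated in Xenopus.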